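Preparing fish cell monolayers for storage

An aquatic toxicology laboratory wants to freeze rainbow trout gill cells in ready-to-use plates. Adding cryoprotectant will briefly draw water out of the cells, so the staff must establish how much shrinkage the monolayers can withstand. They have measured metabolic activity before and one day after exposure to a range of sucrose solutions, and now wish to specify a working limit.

A tolerance curve describes the solute as well as the cell. In adherent endothelium, sucrose can cause more injury than NaCl at the same nominal osmolality, so sugar cannot be presumed to isolate volume effects. The evidence is inconsistent, and gill cells need their own check. Run sucrose and NaCl series together, with identical buffer, timing and washes, and match them by osmometry. Place the limit below the osmolality at which the more harmful solute begins to reduce recovery. Isotonic osmolality divided by this limit gives the smallest permitted fraction of osmotically active volume.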